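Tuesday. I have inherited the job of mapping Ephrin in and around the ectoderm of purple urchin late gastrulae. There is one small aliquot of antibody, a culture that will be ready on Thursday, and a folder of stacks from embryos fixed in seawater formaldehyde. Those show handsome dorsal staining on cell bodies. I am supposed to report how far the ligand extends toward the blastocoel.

My first impulse is to repeat the old protocol, but what would it leave for me to measure? Most Ephrin rides on basal cytonemes only 0.1–0.2 µm wide. Routine formaldehyde loses them, as does methanol, and the remaining ectoderm still looks lovely. I could underestimate reach by up to 15 µm.

I need PEM fixative to hold the cytoskeleton together. I'll make fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. I'll pull off nearly all the seawater, since its calcium uses up EGTA, add at least 20 volumes, and allow 20 minutes at room temperature before gentle PBS washes.

Those concentrations are only conventional, so spare embryos get phalloidin first, alongside some fixed the old way. I want long basal threads and an intact blastocoel before I thaw any antibody.

Then I'll image the ectoderm in profile with at least 15 µm of cavity beneath it. Ephrin-positive threads should contain actin, and ventral threads should lack Ephrin.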